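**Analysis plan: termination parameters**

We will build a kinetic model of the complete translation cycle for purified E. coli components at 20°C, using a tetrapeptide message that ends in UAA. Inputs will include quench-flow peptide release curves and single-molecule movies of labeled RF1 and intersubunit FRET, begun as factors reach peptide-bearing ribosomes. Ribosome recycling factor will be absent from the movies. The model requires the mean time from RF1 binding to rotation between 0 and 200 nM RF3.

The conventional estimate adds release time to the rotation time from repeated RF1 bindings, but this omits a delay that only the first termination shows. Here the true wait stays near 30 s at saturating RF3. The sum would be roughly fivefold too short without RF3, and a predicted thirtyfold too short at saturation.

We will therefore take each ribosome's first RF1 binding, measure the time until rotation, and fit the means to:

τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3])

The delay is represented as a single step of rate ka, with no mechanism assigned. K is the RF3 dissociation constant, while k0 and k3 are the rotation rates without and with RF3 bound. Because the plateau gives only 1/ka + 1/k3, we will fix k3 separately with labeled RF3, expecting about 3 per second. Later bindings will have their own fit, without 1/ka.

All movies will be held closely at 20°C, as the delay is nearly fortyfold shorter at 30°C. The first-binding fit will supply the model's termination wait.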